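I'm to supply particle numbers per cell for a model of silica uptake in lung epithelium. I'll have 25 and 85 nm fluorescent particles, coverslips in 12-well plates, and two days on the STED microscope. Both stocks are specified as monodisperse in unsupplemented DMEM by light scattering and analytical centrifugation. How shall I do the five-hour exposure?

What I'll actually count is spots, and the evidence that each is one particle comes from a tube with no cells in it. Whether small things stay apart depends on their surroundings, and once they join, an instrument sees one big thing. RNA-loaded magnetic beads are like this: single in salty detergent buffer, but clumped in stirred water, so a test in one says little about the other.

My second environment is the membrane. If particles gather there, I'd hand the modellers too few, and they'd fit too slow an uptake rate. I might even have nothing to hand over. Serum-free silica can pass both sizing tests and still form micrometre-sized agglomerates on cells, too bright for the detectors and too featureless for watershed splitting.

So I'll expose in DMEM with 10% fetal bovine serum, which prevents the big agglomerates, probably through a protein coat. I'll dilute freshly to about 9 × 10¹⁰ particles/mL, roughly 1.2 µg/mL for the small particles and 50 µg/mL for the large, using 1 mL per well. I'll label the counts as objects, since small particles can still share a spot. The first morning goes to one exposed coverslip per size, and if I see surface clumps, I'll repeat at a lower dose.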